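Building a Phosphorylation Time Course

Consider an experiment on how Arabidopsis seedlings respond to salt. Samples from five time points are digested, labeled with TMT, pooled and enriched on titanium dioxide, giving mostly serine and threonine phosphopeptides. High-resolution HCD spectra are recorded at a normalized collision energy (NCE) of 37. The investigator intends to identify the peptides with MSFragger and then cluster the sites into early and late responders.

A site can join a cluster only if its spectra are identified, and at this energy most phosphates leave during fragmentation. Phosphate should therefore be searched solely as a labile mass offset, which matches a modified precursor to fragments lacking the group. A variable modification predicts intact phosphate and adds little evidence, even for multiply phosphorylated peptides.

Delete variable phosphate, enable labile mode, and allow offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Turn on delta mass localization with a fragment remainder of −18.01056. Keep neutral loss removal on, and leave diagnostic and peptide remainder ions blank. Report shifts as variable modifications, run Percolator and filter to 1% FDR. Assign sites using PTMProphet in lability mode without the phosphoric acid neutral loss, and cluster the normalized reporter intensities of confident sites.

With TMT, expect roughly a third more matches than variable modifications give, and a few percent more than combining both approaches. Many extra spectra repeat known peptides, so the clusters will grow considerably less.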